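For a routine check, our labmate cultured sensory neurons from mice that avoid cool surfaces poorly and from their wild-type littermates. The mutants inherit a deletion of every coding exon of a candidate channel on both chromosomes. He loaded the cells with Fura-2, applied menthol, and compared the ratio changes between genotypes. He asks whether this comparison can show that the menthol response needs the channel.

It can, and he should finish the analysis as intended. Doubt would arise with a promoter mutant, because abnormal behavior can coexist with residual gene function in the recorded neurons. Such a line needs a null imaged beside it, as worm tax-2(p694) does in AFD. His mice lack every coding exon, however, so there is no residual channel to consider. Loss of the menthol response in otherwise healthy cells would support a requirement, and a persisting response would indicate another route. The littermate comparison answers his question.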